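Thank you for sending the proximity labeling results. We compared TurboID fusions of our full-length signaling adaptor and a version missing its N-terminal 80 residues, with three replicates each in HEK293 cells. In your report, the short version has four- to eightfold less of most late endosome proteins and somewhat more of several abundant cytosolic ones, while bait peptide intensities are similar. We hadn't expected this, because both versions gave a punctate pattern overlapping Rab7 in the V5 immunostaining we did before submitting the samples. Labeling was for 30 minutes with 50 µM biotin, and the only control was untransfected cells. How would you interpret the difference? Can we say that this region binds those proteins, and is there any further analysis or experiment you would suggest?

My best guess is that the deletion weakens recruitment to late endosomes, leaving more bait in the cytosol. That explains both shifts despite similar bait levels. Your staining doesn't rule this out, because fixation and permeabilization can wash out soluble protein, leaving a small bound pool looking like normal puncta. Less likely, the short version reaches endosomes normally but misfolds or positions TurboID differently, especially if the tag is N-terminal.

You can say that the region promotes proximity to late endosome proteins, but not that it binds them. Losing most of a compartment's proteins suggests relocation, and untransfected cells don't control for that.

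I would first image fluorescent fusions of both versions live, at low, matched expression, and measure the fraction of each cell's signal inside a mask drawn from a Rab7 marker. A smaller share would support weaker recruitment. Processing effects vary by protein and can also erase real targeting, so compare the same constructs after your staining protocol. You can also compare cytosol and membrane fractions, spinning postnuclear supernatant at 100,000 g for an hour, though pelleting doesn't establish endosomal targeting. If the live distributions match, try moving TurboID to the other end. In the existing proteomics data, proteins that fall much further than the endosomal median are your best candidate partners.

For another run, add cytosolic and late endosome-targeted TurboID controls, and label for 10 minutes. To test binding, use co-immunoprecipitation followed by pulldowns with purified proteins. Check residues 1 to 80 fused to GFP too, since they may target membranes by themselves.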